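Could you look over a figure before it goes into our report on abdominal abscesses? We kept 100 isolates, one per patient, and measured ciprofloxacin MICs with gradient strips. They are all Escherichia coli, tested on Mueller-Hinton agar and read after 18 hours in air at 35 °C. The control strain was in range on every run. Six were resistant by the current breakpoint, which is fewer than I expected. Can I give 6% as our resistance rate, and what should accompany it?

Yes, you can report 6%. I would distrust a low strip result if it concerned penicillin in fastidious anaerobes or anaerobically grown Capnocytophaga. In that setting strips can read too low, and the apparently susceptible isolates need agar dilution before anyone calls resistance uncommon. Abscesses often yield anaerobes, but you tested a different drug against fast-growing E. coli, incubated overnight in air. That concern does not carry over, and your controls passed, so follow the routine plan.

1. Keep the categories you have assigned, and state the breakpoint and the edition of the standard. List any intermediate results separately.
2. Give the count with a binomial interval. For 6 of 100, the Wilson 95% interval is about 3% to 12%.
3. Describe the strips, medium, incubation, collection period and your rule of one isolate per patient.

Your sentence could read: "By gradient strip, 6 of 100 E. coli isolates were ciprofloxacin-resistant (6%, 95% confidence interval 3% to 12%)." You do not need to retest the other 94 or describe the figure as an underestimate.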